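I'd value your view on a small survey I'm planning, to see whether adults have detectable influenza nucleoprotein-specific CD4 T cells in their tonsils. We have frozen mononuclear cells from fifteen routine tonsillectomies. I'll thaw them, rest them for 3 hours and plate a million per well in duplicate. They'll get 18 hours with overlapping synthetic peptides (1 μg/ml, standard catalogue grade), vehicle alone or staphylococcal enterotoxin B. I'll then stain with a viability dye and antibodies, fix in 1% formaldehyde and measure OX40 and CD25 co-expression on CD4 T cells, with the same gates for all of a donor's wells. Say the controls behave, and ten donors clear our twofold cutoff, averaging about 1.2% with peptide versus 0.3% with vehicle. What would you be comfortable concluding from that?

If this result were wrong, the fault would probably lie in something present only in the peptide wells, which neither control tests. Endotoxin is one candidate. However, chemical synthesis involves no bacteria, and the peptides are diluted to 1 μg/ml. Human CD4 T cells also respond poorly to endotoxin directly, so quadrupling OX40 and CD25 co-expression would require substantial contamination acting through other cells. That is unlikely here.

A second unseen step is bystander activation. IL-2 from responding cells can push regulatory T cells, which already express CD25, into the gate. This could account for part of the 0.9 percentage point excess, but it requires an initial response to the peptides. It would therefore inflate the frequency without readily creating a positive donor. Real responses are also expected, since nearly all adults have met influenza and nucleoprotein is a conserved, common CD4 target.

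It would be reasonable to conclude that about two thirds of these donors have detectable nucleoprotein-reactive CD4 T cells in their tonsils. The net 0.9% describes peptide-induced activation among responders and may overstate the number of strictly specific cells. The other five donors are below the cutoff, which does not establish that they lack such cells.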